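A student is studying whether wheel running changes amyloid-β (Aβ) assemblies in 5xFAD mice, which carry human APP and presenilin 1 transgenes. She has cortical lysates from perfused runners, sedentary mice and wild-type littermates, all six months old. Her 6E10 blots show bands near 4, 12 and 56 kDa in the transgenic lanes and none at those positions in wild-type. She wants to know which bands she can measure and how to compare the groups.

Question 1. Does she need another mouse line to interpret the 56 kDa band?

Answer. No, her littermates are suitable. An extra line is needed when animals express both human APP and human tau. Brain with mutant human tau alone can give a 6E10 band near 55 kDa, possibly through cross-reaction, though this is unconfirmed. In those models, wild-type cannot reveal which transgene is responsible, so a tau-only lysate is run alongside. The transgenes in 5xFAD are APP and presenilin 1. There is no human tau, and she can proceed with the standard controls.

Question 2. How should she establish which bands contain Aβ?

Answer. First, she loads equal protein from transgenic and wild-type cortex, extracted identically, with synthetic Aβ to confirm detection and mark the monomer near 4 kDa. Second, she probes a duplicate with secondary antibody alone, because residual mouse IgG heavy chain runs near 50 kDa. Third, she probes with an APP C-terminal antibody. This matters particularly at 12 kDa, where the APP fragment C99 carries the 6E10 epitope and could be mistaken for a trimer. Finally, she tests whether Aβ40 or Aβ42 end-specific antibodies recover each band. A 56 kDa band that requires the primary antibody, lacks the APP C-terminus and is recovered by an end-specific antibody can reasonably be counted as containing Aβ. Its size alone does not prove that it is a dodecamer.

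Question 3. How should she compare runners with sedentary mice?

Answer. She first runs a dilution series to find the linear range of detection. She then distributes both groups across her gels and includes a common pooled sample on each. With group labels hidden, she measures each validated band, subtracts local background, and normalizes to total protein and the pooled sample. She averages technical repeats to give one value per mouse, then reports the group difference with a confidence interval. Any band attributable to C99 is reported separately from Aβ.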